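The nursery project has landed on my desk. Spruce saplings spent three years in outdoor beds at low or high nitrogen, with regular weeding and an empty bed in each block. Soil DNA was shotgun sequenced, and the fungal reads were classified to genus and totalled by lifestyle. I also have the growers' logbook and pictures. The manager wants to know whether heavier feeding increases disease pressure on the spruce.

Comparing pathogen totals is tempting, but what else lives in those beds? Liverworts and mosses survive weeding and may respond to nitrogen themselves. Their parasites get the same lifestyle label as spruce pathogens, whichever sequencing method I use. One abundant parasite could create a fertiliser effect or hide one. Its absence from empty beds wouldn't tie it to spruce, since saplings also provide damp shade.

So I'll start by scoring ground cover from the pictures and logbook. Next I'll rank genera by their high-minus-low difference in mean share, divided by the guild's difference, using the raw differences if the total barely moves. I'll check the leaders' identifications and published hosts. Then I'll estimate abundance and diversity effects with everything included, without the dominant genus, and without specialists on other plants.

An effect that rests on a moss parasite tells the manager nothing clear about spruce. One that rests on spruce pathogens merits follow-up, however few they are. Another host is only a suspicion until I've compared the fungus with cover and examined the plants' tissues separately.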